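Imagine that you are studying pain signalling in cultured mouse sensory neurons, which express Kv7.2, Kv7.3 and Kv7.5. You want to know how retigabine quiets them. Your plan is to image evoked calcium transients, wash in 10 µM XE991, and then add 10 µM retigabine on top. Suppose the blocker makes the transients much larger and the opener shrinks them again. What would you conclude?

Many of you will say that retigabine has a second target. But a big response to a blocker doesn't tell you how much current is left. Give cloned Kv7.3/Kv7.5 that dose, at minus twenty millivolts, and something like half the current keeps flowing. Now add retigabine. It boosts what remains, and you finish with more current than you started with, all through the same channels. Try Kv7.4, and you get strong block with hardly any comeback. Perhaps the difference lies in Kv7.5's weak sensitivity to XE991, or perhaps Kv7.3 heightens the response to the opener.

Which way will your neurons go? You have to measure that, especially as different labs get different answers. Patch a few and hold them at the voltage you care about. Record Kv7 current in vehicle. Apply XE991, wait until the current stops falling, and record again. Then add retigabine, keeping the blocker in, and record a third time.

If the current climbs back, your imaging gives you no reason to leave Kv7. If it stays close to zero while the transients still shrink, start testing other targets.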